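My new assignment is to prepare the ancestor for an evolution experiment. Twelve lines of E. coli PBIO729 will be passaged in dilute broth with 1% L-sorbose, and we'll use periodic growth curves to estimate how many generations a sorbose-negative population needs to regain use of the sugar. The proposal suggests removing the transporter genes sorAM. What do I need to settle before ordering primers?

I can't time the return of something that never left. PBIO729 without sorAM still grows on 1% sorbose, presumably importing it through other phosphotransferase systems, so every line would score positive from the start.

Removing the reductase gene sorE does stop use. It also makes sorbose inhibitory, so better broth growth could reflect evolved tolerance alone. I'll track that separately against sugar-free broth, and count regained use only when a line grows on sorbose as its sole carbon source within about 72 hours. I'm ordering primers for sorE.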